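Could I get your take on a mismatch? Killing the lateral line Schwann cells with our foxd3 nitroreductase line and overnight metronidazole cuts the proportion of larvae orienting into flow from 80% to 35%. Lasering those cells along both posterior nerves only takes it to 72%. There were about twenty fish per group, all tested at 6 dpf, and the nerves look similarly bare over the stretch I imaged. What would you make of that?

I suspect most of the metronidazole effect comes from something other than losing posterior Schwann cells. With twenty fish per group, 72% is indistinguishable from 80%, whereas 35% is probably a real drop. I'd consider these explanations in order.

1. You are killing other cells. Depending on the line, foxd3 drives expression in other glia, neural crest derivatives and the pineal. Image whole larvae for losses elsewhere, and use a more restricted driver if needed.

2. Metronidazole itself impairs performance. If treated transgene-negative siblings also orient poorly, lower the dose and allow 24 hours of washout.

3. The lesions differ. Your laser spares the anterior lateral line and perhaps cells beyond the imaged stretch, and secondary damage may have had less time to develop. Match the interval before testing, inspect whole nerves and neuromasts, and extend the lasering if necessary.

First, run carriers and non-carriers with and without drug, scoring spontaneous swimming and touch responses alongside orientation. Poor swimming only in treated carriers points to broader ablation, while normal swimming with poor orientation makes a sensory deficit more plausible.

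Test under infrared light, since vision can mask lateral line loss, and include neomycin-treated larvae (200 to 400 µM for 30 to 60 minutes). If they orient normally despite losing their hair cells, lateral line failure is unlikely to explain your 35%.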